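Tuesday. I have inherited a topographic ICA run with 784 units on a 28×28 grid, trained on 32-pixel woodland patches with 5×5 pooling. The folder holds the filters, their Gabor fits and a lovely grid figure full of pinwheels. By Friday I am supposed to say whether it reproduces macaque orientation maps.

A quick yes would mistake neighbors on the grid for neighbors in the visual field. Macaque V1 is smoothly retinotopic, but this model is only locally so. Separate grid domains could pile conflicting orientations onto one spot.

My deciding figure must therefore show every unit at its fitted center, unsmoothed, with cyclic orientation colors. I'll first drop fits whose mean absolute error exceeds 12.5% of the filter's range.

I also need a number. I'll form four equal orientation classes, then five, then six. For a class of M units, I'll count centers in B ≈ M equal bins and calculate D = Σ p log(pB), where p is each occupied bin's share. Then I'll rank D among 10,000 uniform random sets of M points in that region.

An ordinary rank means no detectable domains, and the bottom 5% means unusually even spacing. Either counts against the model. A high rank might just reflect crowded centers, so I'll also shuffle orientations among them. I expect salt-and-pepper, but before reporting it I'll check that I can detect planted domains.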